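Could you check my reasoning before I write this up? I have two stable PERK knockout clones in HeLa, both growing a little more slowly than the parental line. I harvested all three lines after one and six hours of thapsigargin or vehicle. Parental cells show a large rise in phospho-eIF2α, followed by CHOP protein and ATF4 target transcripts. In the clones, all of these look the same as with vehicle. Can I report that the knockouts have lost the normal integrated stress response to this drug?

Your samples were taken within hours of adding thapsigargin, so the response you are asking about is strong and acute. Blots and target transcripts are well suited to that.

These markers become unreliable when the question is whether a stable line has mild, persistent activation during ordinary growth. Feedback and adaptation may then leave them looking unchanged, and a thapsigargin control says little about sensitivity to such a small signal. That question calls for an ATF4 translation reporter. In your experiment, the large response is itself the thing being tested, and the parental samples show that you can see it. Go ahead with the usual analysis.

1. Confirm that both clones lack PERK protein, and that all lines were viable and at similar density at harvest.
2. Use lysates prepared with phosphatase inhibitors, and run parental and knockout samples on the same membrane. Keep exposures within the linear range.
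3. Divide phospho-eIF2α by total eIF2α at one hour. Normalize CHOP to total protein at six hours.
4. Normalize the six-hour target transcripts to reference genes that stay stable under treatment.
5. Collect at least three independent experiments. For each marker, compare the drug-induced change between genotypes, and show the individual replicates. If CHOP is undetectable with vehicle, plot its normalized signal instead of a fold change.
6. Re-express PERK at close to its normal level, alongside an empty vector control, and check that induction returns. This ties the defect to the missing gene.

If the pattern holds, report that PERK loss prevents the normal acute induction of phospho-eIF2α, CHOP and ATF4 targets by thapsigargin at the times tested. Your present assays are sufficient for that claim.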